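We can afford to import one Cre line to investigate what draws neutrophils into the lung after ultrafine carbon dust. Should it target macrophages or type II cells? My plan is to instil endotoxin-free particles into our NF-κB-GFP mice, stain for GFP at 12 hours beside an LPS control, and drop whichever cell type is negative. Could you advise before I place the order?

Type II cells are the stronger candidate, but your screen could eliminate both. Carbon nanoparticles can give no reporter staining at that time, however well LPS stains, while in wild-type mice they recruit neutrophils and induce Cxcl1 and Cxcl5 in type II cells. Base the purchase on transcripts. Isolate type II cells at 12 hours and purified macrophages at 3, 6 and 12, keeping your LPS control. Compare Cxcl1, Cxcl5, Tnf and Il1b with vehicle by qPCR, then order the driver for the population that induces the neutrophil chemokines.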